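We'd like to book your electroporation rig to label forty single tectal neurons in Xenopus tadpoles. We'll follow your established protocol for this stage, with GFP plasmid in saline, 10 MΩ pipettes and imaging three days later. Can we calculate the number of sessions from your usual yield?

Yes, once one thing is settled. A borrowed yield depends on cells tolerating the fluid around them while their membranes are open. In blind electroporation of mouse cortex, saline gives good contacts but essentially no labelling, possibly through disturbed ion gradients, and potassium gluconate internal solution is used instead. A schedule built on saline there could produce nothing.

Your animals are tadpoles, however, where saline works, and our yield comes from the very preparation and solution you'll use. The mouse result doesn't overturn that.

Keep the saline. Divide forty by our usual number of usable neurons per session, round up, and book that many slots, each with microscope time three days afterwards.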